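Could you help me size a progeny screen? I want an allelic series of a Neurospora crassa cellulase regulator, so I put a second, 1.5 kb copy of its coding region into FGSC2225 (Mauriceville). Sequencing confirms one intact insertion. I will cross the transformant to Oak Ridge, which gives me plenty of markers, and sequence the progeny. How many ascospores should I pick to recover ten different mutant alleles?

Move the duplication before sizing the screen. Mauriceville is a natural rid mutant, largely deficient in repeat-induced point mutation (RIP). RIP precedes nuclear fusion, and you should expect no rescue from Oak Ridge, so your copies will probably stay unmutated.

Rebuild the duplication in proven proficient Oak Ridge. Alternatively, select progeny carrying both the insertion and functional rid, and cross those again. Sequence the target in pilot progeny, then divide ten by the fraction carrying useful alleles. Failure on engineered duplications is inferred from native repeats, so your original cross makes a useful comparison.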